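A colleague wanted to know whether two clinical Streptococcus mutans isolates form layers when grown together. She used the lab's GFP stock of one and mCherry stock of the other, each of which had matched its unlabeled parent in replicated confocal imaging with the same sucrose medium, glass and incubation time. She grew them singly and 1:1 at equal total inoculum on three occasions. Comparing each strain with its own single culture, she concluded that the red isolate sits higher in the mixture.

Her comparison is sound. Color assignment becomes a concern when a construct has never been checked by imaging in that isolate, since it may cause clumping in one background and none in another, unnoticed by biomass assays. In that case, each isolate should be made in both colors and examined alone first. Her exact stocks have already matched their parents' architecture under these conditions, so rebuilding them would answer a settled question. She should go ahead and report the height shift, with side views and the variation between experiments.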